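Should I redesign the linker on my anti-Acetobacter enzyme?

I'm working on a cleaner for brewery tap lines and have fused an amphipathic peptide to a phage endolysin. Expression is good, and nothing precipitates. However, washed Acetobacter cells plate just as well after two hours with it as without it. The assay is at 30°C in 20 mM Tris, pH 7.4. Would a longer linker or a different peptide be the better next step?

Hold off on both, because the protein you have may already work. These fusions can be surprisingly sensitive to their surroundings, going from no measurable effect to several logs of killing when only the buffer compound changes or the pH rises modestly. Screening redesigns in your present assay could make you discard good ones too.

Make a two-by-two layout of Tris versus HEPES, at 20 mM, and pH 7.4 versus 8.0, checked at 30°C. Add pH 6.0 if you have enough protein. Start around 10⁶ CFU/mL, and pair every treatment with cells given storage buffer alone. Neutralize and plate immediately, then at 1, 3, 6 and 12 hours. Take log10(control CFU/treated CFU) within each pair. Watch those controls, since Acetobacter prefers acid, and ignore any condition where they die too.

There is too little evidence to promise a winning buffer. If one gives a tenfold reduction across three independent cultures, titrate the dose and then try soiled tubing at realistic temperatures and cleaning times. If everything is negative, start redesigning.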